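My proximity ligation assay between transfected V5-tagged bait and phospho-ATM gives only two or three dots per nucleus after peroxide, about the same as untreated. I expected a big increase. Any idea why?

My best bet is that one antibody is failing under PLA conditions or ATM isn't being activated, since two or three dots is typical background. Run ordinary immunofluorescence for V5 and phospho-ATM with the same fixation, which separates most of these causes.

- If phospho-ATM doesn't rise, try fresh peroxide at 250 to 500 µM in pyruvate-free medium for 15 to 30 minutes, because pyruvate destroys it. Include 10 µM etoposide for an hour as a positive control.
- If few cells express V5, untransfected nuclei are diluting your average. Score only expressing cells, using a cotransfected GFP marker.
- If both stains look good, check that the primaries come from different species and match the probes, then titrate them. Phospho-ATM with gamma-H2AX after etoposide makes a good positive control for the PLA itself.
- If that control works, you may be missing a brief encounter or hiding the tag. Try 5, 15, 30 and 60 minutes, then move V5 to the other terminus.

Include untransfected and single-primary controls, and an ATM inhibitor to confirm any increase. If soluble bait dominates, extract with 0.2% Triton for two minutes on ice before fixing, though this can remove soluble active ATM too.

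Should it stay flat, try total ATM in the PLA or a crosslinked co-IP before concluding that they don't associate. If your bait affects antioxidant defenses, an excess might also blunt the peroxide response, so express less if phospho-ATM is weaker in V5-positive cells than in their neighbors.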